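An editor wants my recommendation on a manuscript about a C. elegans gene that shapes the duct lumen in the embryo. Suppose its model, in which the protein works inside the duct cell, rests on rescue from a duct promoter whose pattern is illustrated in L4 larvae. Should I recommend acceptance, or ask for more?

I must ask for whole-embryo images of that exact promoter fragment, at the rescuing copy number, spanning lumen formation. Larval pictures cannot exclude an earlier source in other cells. In the neighboring excretory cell, the familiar pgp-12 and glt-3 reporters both have additional embryonic expression. This duct driver may be cleaner, but the model depends on it. If it labels other cells, I want rescue with a tighter driver, or mosaics. Meanwhile the authors can say "consistent with action in the duct cell." I will recommend revision, with the imaging required.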